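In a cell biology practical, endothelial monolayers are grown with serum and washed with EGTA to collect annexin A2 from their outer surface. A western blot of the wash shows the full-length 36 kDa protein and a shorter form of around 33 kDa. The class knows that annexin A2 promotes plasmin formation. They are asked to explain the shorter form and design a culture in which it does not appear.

Question 1. Why is plasmin an incomplete explanation?

A chymotrypsin-like activity, probably carried in the serum, can be the main source of the shorter form. Plasmin's product is so close in size that the two can look like one band. Stopping either protease still leaves the protein exposed to the other.

Question 2. Which culture conditions should keep it whole?

Include both fresh chymostatin at 30 µM and α2-antiplasmin at 0.66 µM from the beginning of an incubation of up to 24 hours. Set up wells with each alone and with neither. Test both unstripped cells and cells previously stripped with EGTA, in which plasmin's part is more noticeable.

Question 3. How should the blot be judged?

Separate 30–36 kDa well, detect with a C-terminal antibody and compare against lysate of stripped cells. A sharper or shifted fragment suggests that one protease is still active, whereas successful protection leaves nearly all the signal at 36 kDa. The supporting evidence is qualitative and comes from one line, so the class should confirm it with these controls.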